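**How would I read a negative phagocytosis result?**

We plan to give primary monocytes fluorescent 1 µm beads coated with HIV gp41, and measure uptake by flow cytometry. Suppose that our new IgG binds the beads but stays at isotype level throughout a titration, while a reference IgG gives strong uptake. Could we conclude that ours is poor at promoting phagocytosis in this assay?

**Best answer**

Any engulfment assay raises the question of whether the target fits, since an oversized one can hide an antibody's activity. Infected CEM-NKr cells can give monocytes a false negative, probably for this reason. Reports are mixed, so that line needs checking against the smaller primary CD4+ T cells.

That explanation requires a bulky target, and your beads are roughly a tenth of a monocyte's diameter. Uptake with the reference would confirm that they go in. So yes, subtract the isotype background as usual, and report that your IgG promotes no detectable uptake of gp41 beads over the concentrations tested.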